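Two peaks at one position in a sequencing trace can give away a mutant viral RNA, I read today. The RNA copies itself inside cells and seems unharmed by its mutation, but normal sequence, probably from reversion, is displacing it. The healthy signal comes from the replacement.

I also read about hamster cells used as controls because they lack particular surface sugars. Sugar-positive cells, whose source is unknown, can fill the culture in weeks and erase its difference from the parent line. In each case a minority expands, and an overall reading conceals the change.

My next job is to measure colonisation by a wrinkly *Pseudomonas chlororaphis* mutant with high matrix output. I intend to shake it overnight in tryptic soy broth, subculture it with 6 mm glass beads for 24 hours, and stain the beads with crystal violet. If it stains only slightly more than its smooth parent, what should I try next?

I too would be taking one overall reading after growth, when any lineage relieved of a costly mutation has had time to expand. Smooth derivatives would be my restored RNA or sugar-positive cells. They could lower the staining and persuade me that the mutation does little. Incubating longer might only help them.

That is conjecture for this organism. But a wrinkly *P. fluorescens wspF* mutant can yield 20–40% smooth colonies from beads on the same timetable, probably through suppressors, so I can't count on attachment to keep mine pure.

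I won't need sequencing or antibodies to look, since colony shape is visible. I'll restart from three wrinkly colonies, disperse and plate each inoculum, and put two beads in every tube. One gets stained, and the other vortexed and plated. Then I'll compare smooth fractions between inoculum and bead, and restreak smooth colonies to see whether they breed true.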